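A fruit fly may climb badly on its first adult day, although its gene knockdown was supposedly off throughout development. The drug-stabilised repressor holding it off works only partly at 25°C, so early damage passes for rapid adult degeneration.

Neutrophil recordings have a similar weakness. Replacing chloride with bulky gluconate is meant to remove an unwanted anion current, but gluconate also crosses the channel, and its flow gets credited to cations. In each case, the "off" condition is still partly on.

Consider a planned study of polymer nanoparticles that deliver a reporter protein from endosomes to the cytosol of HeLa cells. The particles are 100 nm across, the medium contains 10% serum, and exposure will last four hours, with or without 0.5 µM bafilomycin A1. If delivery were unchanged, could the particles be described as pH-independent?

The inference requires a suppressed activity to be absent, though nobody will measure it. Where a response has a low threshold, a small remnant can produce most of it. Bafilomycin stands where the repressor and gluconate stood, and continued proton pumping would be the leak. Particles needing only slight acidity would then be misclassified.

That possibility is untested for these particles. In dendritic cell phagosomes, however, the same dose can leave some acidification, probably sufficient for escape that ammonium chloride prevents. Not every laboratory finds this, so examine your own cells.

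Limit the initial claim to "strong acidification is not required". For a broader one, attach a pH probe to the particles, calibrate it, and follow it for four hours. Then repeat delivery with the lowest ammonium chloride concentration that prevents acidification, present throughout. The base also swells compartments and alters trafficking, so if it alone blocks delivery, conclude only that a mild pH drop may matter.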